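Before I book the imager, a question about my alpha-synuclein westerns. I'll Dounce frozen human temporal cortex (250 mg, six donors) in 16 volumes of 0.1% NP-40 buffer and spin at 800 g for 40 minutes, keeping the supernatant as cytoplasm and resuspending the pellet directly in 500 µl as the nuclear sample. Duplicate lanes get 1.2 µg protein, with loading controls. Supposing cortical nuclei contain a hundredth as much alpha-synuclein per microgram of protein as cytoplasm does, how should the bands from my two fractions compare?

An 800 g spin brings down nuclei along with unbroken cells and tissue debris, and the pellet stays wet with supernatant. You're resuspending it unwashed, so all of that enters your nuclear sample. Would it carry enough alpha-synuclein to matter?

Roughly, 250 mg of cortex in 4 ml might give a supernatant containing 3 mg/ml protein. Trapping 100–200 µl adds 0.3–0.6 mg to a pellet holding perhaps 5–10 mg. That makes something like 3–10% of the nuclear lane cytoplasmic protein, before counting trapped synaptic terminals, which are rich in alpha-synuclein. Your true nuclear signal is at most 1% of the cytoplasmic band.

So I'd expect a weaker nuclear band, but nearer a tenth of the cytoplasmic one than a hundredth, and mostly from carryover. Loading controls won't correct that.

Before booking, I'd add washes and a sucrose cushion, then blot for LDH, synaptophysin and histone H3 beside a cytoplasmic dilution series. You need contamination well below 1%, and probably more than 1.2 µg per lane to see what remains.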